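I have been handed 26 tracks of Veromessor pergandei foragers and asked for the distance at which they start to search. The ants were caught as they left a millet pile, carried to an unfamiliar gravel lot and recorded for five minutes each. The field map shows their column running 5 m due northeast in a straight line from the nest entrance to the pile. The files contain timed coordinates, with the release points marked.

Most people would take the first sharp turn as the start of search and measure the run up to it. Before I do that, I should consider whether the turn could mean anything else.

It can when the outbound route has a bend. A displaced ant may then swing onto the next leg's bearing, without pheromone or a view she knows, after only 40–80% of the distance to the corner. In that case I would have to test the headings after the turn before calling anything search.

This map shows a single straight line, though. The way home is southwest from every point on the column, and there is no further leg to switch to. The ordinary criterion is reasonable, and I will use it.

First, I will check the scale and north direction in the files and set each release point to zero. That puts the fictive nest 5 m away on a bearing of 225°.

Second, I will find each ant's earliest turn of more than 60° that she holds for at least 20 cm. The distance requirement stops a wobble around a pebble from counting. That point is her search onset.

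Third, I will calculate its distance from release as √(x² + y²) and its bearing as atan2(x, y), with x measured eastward and y northward. If an ant never makes a qualifying turn, I will report her run as a lower bound.

Fourth, I will confirm that these initial runs are homeward. I need a Rayleigh test, Z = nr², where n is the ant count and r is the mean resultant length, and a check that the mean heading's 95% confidence interval includes 225°.

Finally, I will report the mean onset distance with its confidence interval, both in metres and as a fraction of the 5 m route.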